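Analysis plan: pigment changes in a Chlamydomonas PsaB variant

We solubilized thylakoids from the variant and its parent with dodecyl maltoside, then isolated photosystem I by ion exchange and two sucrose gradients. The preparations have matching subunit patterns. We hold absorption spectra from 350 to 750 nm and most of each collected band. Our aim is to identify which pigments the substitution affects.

Assignments will rest on features that survive an additional purification. Loosely bound carotenoid can pass through two gradients in unequal amounts, even when subunits match. In a direct subtraction, a surplus in the parent would resemble carotenoid loss from the variant at 350–520 nm.

We will dilute both bands twofold with sucrose-free buffer and run them together on fresh 10–30% sucrose gradients in 0.05% dodecyl maltoside. We will recover the same complex from each and repeat the scans under the original conditions.

Each baseline-corrected spectrum will be divided by its 550–750 nm area and multiplied by its chlorophyll count per monomer. We will then overlay the variant-minus-parent differences from both stages.

A carotenoid feature that vanishes while the red difference holds steady will be attributed to loose pigment. Partial shrinkage will prompt another gradient, and a changed red difference will prompt checks for damage or free chlorophyll. Stable features exceeding the variation among parent preparations will be candidates for mutation effects. Because this check has had little testing, we will confirm persistent carotenoid differences by analyzing pigments from the repurified material.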